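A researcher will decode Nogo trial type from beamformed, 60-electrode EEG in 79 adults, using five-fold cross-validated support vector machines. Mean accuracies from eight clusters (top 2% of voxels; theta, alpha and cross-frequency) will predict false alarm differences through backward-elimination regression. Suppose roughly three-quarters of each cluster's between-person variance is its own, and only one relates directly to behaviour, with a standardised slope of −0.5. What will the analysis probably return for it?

The analysis will very probably retain that cluster as a significant negative predictor, with a standardised slope near −0.5, so higher decoding accuracy predicts a smaller false alarm difference.

Predictors from the same recordings could destabilise selection if they overlapped heavily. Here, however, three-quarters unique variance gives a variance inflation factor of about 1.33, widening standard errors by only 15%. With 79 adults and eight predictors, the slope's standard error is roughly 0.12, giving a t statistic near −4, comfortably beyond usual retention thresholds. The estimate should generally fall between about −0.25 and −0.75. An unrelated cluster may also survive by chance, but is unlikely to displace the real one.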